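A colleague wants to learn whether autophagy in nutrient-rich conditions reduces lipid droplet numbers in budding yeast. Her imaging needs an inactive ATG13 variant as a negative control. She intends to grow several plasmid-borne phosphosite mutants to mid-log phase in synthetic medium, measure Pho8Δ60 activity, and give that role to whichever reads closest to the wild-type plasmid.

The weak point is the choice of control. In fed, dividing cells, a constitutively active mutant can read only slightly above wild type, so her negative control could be carrying out autophagy. Plasmid-borne Atg13-44A gives just such a faint signal, which becomes strong under hydroxyurea (HU) arrest while wild type remains at baseline. That is not established for her variants, but she should test for it before imaging.

1. Grow each variant and wild type to log phase with the same vector and medium.
2. Dilute to OD600 0.3 and divide each culture three ways.
3. Bring one portion to 200 mM HU from a fresh 2 M stock. Leave another untreated, and starve the last of nitrogen as a positive control.
4. Record OD and assay at four hours. Longer treatment gives more signal, but continued TORC1 activity is established only at four. A blot for Sch9 phospho-Thr737, beside starved cells, can verify it.

A variant that rises while wild type stays flat is a poor negative control. To confirm bulk autophagy, she should check that its signal needs Atg17 but not Atg19. It may need Atg11 too. A rise in wild type confounds the comparison. If neither rises, although HU slows growth and starvation works, she can record no detectable induction under these conditions.

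Why does arrest help? The likeliest account is that growth dilutes activated enzyme, which accumulates once division stops. However, HU stress might also increase autophagy in a sensitized mutant. The matter is unsettled, and the deletion strains cannot decide it. The procedure is the same either way, but she must not equate the HU value with untreated flux. Claiming drug-free induction requires untreated cells to exceed wild type in activity, or in autophagic bodies by electron microscopy of pep4Δ strains.

She should choose her negative control from variants that match wild type both with and without HU.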